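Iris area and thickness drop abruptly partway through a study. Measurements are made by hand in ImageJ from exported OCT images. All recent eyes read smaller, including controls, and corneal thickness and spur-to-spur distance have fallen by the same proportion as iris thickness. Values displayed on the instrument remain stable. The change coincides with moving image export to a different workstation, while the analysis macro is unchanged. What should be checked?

Check the pixel dimensions of the exported images against the scale the macro applies. Most likely, the new workstation exports fewer pixels per millimetre while the macro still uses the old calibration. Equal shrinkage of axial and lateral distances, with stable instrument readings, points to uniform rescaling. If so, iris area should have fallen by the square of the linear factor, so lengths at 90% would give areas at 81%.

The quickest test is to export one early scan from both workstations, or compare a fresh export with its archived copy. In ImageJ, open Image, Properties for each and compare the dimensions and pixel size, then measure spur-to-spur distance in raw pixels.

If the pixel distances differ, look at export resolution, viewer zoom, software version and, for screen captures, monitor resolution and display scaling. Matching file dimensions do not rule this out, since the eye may be drawn smaller within the same frame. If the pixel distances match but the millimetre values differ, the calibration is at fault. Look for changed resolution metadata in the file, a fixed Set Scale line in the macro, or a global scale carried over from another image.

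The cleanest fix is to export the affected scans again at native resolution, as TIFFs with the original settings, and remeasure. Keep refraction correction the same throughout. Existing measurements can also be rescued by deriving the ratio of old to new values from about ten scans exported both ways. If it is constant in both directions, multiply lengths by it and areas by its square. However, remeasure anything defined at a fixed distance from the spur, such as iris thickness at 750 micrometres, because the wrong scale also moved the measurement location.

Confirm the corrected corneal thicknesses against the instrument, keep the original values, and have the macro log image dimensions and scale so that another change is caught immediately.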